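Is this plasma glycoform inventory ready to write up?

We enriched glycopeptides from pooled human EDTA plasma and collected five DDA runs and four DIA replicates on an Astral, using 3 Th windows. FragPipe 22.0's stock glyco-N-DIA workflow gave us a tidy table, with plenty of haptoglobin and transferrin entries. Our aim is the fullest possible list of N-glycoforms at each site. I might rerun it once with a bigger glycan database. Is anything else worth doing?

Yes, search those four replicates without the library. Your table probably lacks many glycoforms that FragPipe itself found, because that release's stock workflow discards glycans lacking a UniMod ID when it writes the library. The loss can approach half, and a bigger database will not get past the restriction. You can measure it by comparing distinct peptide-glycan pairs before and after export.

At 3 Th, most spectra are clean enough to search individually once MS1 supplies the precursor mass and charge. Byonic does this and is likely to go deepest. Permit two precursors per scan, set precursor and fragment tolerances to 10 and 20 ppm, filter each replicate at a 1% false discovery rate, and require repeated detection. MSFragger is a poor substitute here, finding perhaps a quarter as much after DIA-Umpire and hardly anything when it reads DIA as DDA.

Retain your present table, since the routes overlap only partly. Byonic's peptide error rate also does not vouch for compositions, so verify Y ions and isotope assignments, especially where two fucoses could replace one sialic acid.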